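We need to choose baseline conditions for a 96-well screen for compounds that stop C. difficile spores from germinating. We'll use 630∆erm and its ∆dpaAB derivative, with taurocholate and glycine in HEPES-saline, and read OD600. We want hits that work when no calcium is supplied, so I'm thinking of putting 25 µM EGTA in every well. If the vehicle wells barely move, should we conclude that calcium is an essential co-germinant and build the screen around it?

These spores germinate with taurocholate and glycine without added calcium, even without their calcium dipicolinate store, but EGTA begins inhibiting them at 2–10 µM. Your baseline would already contain an inhibitor. Flat vehicle wells would leave little for hits to suppress and wouldn't establish a co-germinant requirement, since chelation disrupts every calcium-dependent process.

On a separate plate, find the lowest largely blocking EGTA dose, then compare no addition, EGTA, equimolar CaCl2, and both. For the screen itself, use ∆dpaAB spores in ordinary buffer, recorded as "no added calcium."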